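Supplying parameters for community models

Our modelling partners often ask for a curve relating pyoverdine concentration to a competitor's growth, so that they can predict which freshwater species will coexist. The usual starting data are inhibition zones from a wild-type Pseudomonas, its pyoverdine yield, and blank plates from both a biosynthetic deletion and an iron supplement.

1. Do not fit the curve from these data. Deletion and iron silence the same pathway, possibly removing a separate inhibitor whose effect you would assign to pyoverdine.

2. Measure the response to HPLC-checked, purified pyoverdine around the producer's level, keeping the competitor and agar unchanged. Include solvent and iron-saturated controls. This isolates its own contribution.

3. Seek mutants or low-iron media giving abundant pyoverdine without inhibition, which would suggest it is insufficient.

4. Attribute the zones to pyoverdine only if realistic doses reproduce them and activity co-purifies. Otherwise model an unidentified, pathway-dependent inhibitor.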